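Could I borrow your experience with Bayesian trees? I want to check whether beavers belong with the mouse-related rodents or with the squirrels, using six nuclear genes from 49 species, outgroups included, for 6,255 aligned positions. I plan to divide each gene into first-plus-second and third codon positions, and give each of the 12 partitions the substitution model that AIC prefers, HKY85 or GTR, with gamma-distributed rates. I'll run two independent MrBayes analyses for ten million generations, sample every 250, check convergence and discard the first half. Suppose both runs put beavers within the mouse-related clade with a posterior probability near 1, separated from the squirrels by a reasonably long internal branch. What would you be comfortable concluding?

It helps to compare the signal on that branch with what could distort it. As a rough illustration, a branch of 0.01 substitutions per site across 6,255 positions represents about 60 changes, and one of 0.02 about 125. Some will have been overwritten, but a competing placement would still need dozens of coordinated misleading changes.

The choice between HKY85 and GTR could matter for a marginal node. Your partitions average roughly 700 sites for first-plus-second positions and 350 for third positions, generally enough to estimate GTR's four extra parameters. Both models already capture unequal base frequencies and the transition bias, and you allow rate variation in each. Where the choice is close, they fit similarly, so switching should adjust branch lengths slightly and is very unlikely to erase a long branch.

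Saturation or shared base composition at the roughly 2,085 third positions is another possibility. Nuclear third positions will carry repeated changes at this depth, but they have their own partitions, 49 species subdivide the long branches, and about 4,170 slower positions sit alongside them. A bias strong enough to create the whole branch is unlikely.

Concatenation can also give an overconfident posterior when genes have different histories. That is chiefly a problem when successive splits are close together relative to ancestral population size. A reasonably long branch probably represents millions of generations or a substantial fraction of that, which leaves much less room for conflicting lineage sorting.

With convergence confirmed and 20,000 retained samples per run, I would be comfortable concluding that these six nuclear genes strongly support beavers belonging to the mouse-related clade rather than with squirrels. Report the posterior as conditional on your models, together with the branch length. The beavers' closest relatives within that clade are a separate question, to be judged from the support at those nodes.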